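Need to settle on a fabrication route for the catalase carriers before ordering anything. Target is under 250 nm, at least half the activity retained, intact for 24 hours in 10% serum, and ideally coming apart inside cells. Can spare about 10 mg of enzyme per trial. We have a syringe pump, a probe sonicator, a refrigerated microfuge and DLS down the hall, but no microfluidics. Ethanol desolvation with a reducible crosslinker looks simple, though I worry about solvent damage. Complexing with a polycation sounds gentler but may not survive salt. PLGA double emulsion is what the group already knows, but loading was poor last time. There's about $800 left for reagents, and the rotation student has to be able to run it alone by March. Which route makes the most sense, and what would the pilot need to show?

I'd complex the catalase with PEG-polylysine, then lock it with the reducible crosslinker DTSSP. This avoids solvent, the crosslinks address salt stability, and PEG limits aggregation in serum. Small packs of both should fit $800, but get the polymer quote first.

Start with catalase at 1 mg/mL in 10 mM HEPES, pH 7.4. Using 1 mg per condition, add polymer at 0.25, 0.5 and 1 times the enzyme mass and leave for 30 minutes. Crosslink each with fresh DTSSP at 0.5 and 2 mM for two hours on ice, quench with Tris, and wash in centrifugal filters. It's all pipetting, so a student can learn it quickly.

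The pilot should show a size below 250 nm in saline and at least half the input activity, measured by peroxide loss at 240 nm. After 24 hours in 10% serum at 37 °C, most activity should still elute with the particles by size exclusion. Include a serum blank, and don't rely on DLS there. Finally, 10 mM glutathione in saline should break them up, though endosomal release may be slower. Confirm it all in three batches.

If the polymer is too expensive or two rounds fail, try cold desolvation with albumin as a carrier, checking activity after ethanol alone first. On that route, add the DTSSP after the particles have formed, since it may enlarge them if present during desolvation. I'd skip PLGA, given the loading and sonication damage.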